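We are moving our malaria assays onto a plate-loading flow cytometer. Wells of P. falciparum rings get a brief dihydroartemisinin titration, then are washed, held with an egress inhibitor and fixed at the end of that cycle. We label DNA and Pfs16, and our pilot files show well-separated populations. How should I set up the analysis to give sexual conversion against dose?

Name the Pfs16 gate "marker-positive" and build the conversion curve from a sister plate. After rings meet this drug, more events can enter that gate even though no additional gametocytes are found later. Collecting more events only makes the misleading percentage more precise. Gating on low DNA content may not rescue it, since arrested asexual parasites can also have one nucleus.

Split the washed cultures on day 0, giving the sister plate N-acetylglucosamine in place of the egress inhibitor. Measure parasitaemia for every condition on day 1, ahead of rupture. On day 4, smear the wells, stain with Giemsa and tally plainly D-shaped or elongated gametocytes per red cell. Plot 100 × gametocytaemia / day-1 parasitaemia, with raw gametocytaemia beside it.

Drop doses that kill most parasites in parallel unblocked wells, and take a later smear in case development has slowed. A gexp02 reporter line would offer independent confirmation on the cytometer itself.

Finally, normalise each readout to vehicle and overlay the curves, because how far they usually diverge is not established. Claim induction only where morphology or the reporter supports it.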